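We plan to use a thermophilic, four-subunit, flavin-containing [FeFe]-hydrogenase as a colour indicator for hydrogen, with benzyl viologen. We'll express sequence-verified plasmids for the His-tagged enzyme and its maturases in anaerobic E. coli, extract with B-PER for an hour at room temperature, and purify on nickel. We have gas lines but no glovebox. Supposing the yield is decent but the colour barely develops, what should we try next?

Many people would hunt for a mutation, but your plasmids are already verified.

I would look at the step that is being trusted because it delivers protein. Yield counts working and ruined molecules alike, so an extraction can appear successful while destroying the property you need. Your nickel column will collect tagged hydrogenase whether or not it survived the B-PER. You could then dismiss the indicator as insensitive, or spend months rebuilding sound constructs.

With this complex, detergent extraction can give less than a fortieth of the activity obtained by sonicating with dithiothreitol (DTT) and flavin mononucleotide (FMN). Nobody knows whether the detergent itself, oxidation or a lost cofactor is to blame, so your next attempt should use that whole procedure.

Take a fresh pellet and, per litre of culture, add 10 mL of 50 mM Tris-HCl at pH 7.5, 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, plus lysozyme and DNase I. You can manage without a glovebox by saturating buffers with nitrogen and keeping the sample under argon. For 50 mL, use 20% amplitude, alternating 5 seconds on and off for 40 minutes, and stay below 10 °C. Clarify cold in sealed tubes, purify promptly, and retry the colour reaction with about 20 µg of enzyme at 37 °C.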